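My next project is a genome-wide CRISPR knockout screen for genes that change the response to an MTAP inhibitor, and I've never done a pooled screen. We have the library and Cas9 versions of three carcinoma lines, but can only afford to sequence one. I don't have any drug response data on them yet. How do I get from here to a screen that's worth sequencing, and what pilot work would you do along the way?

Start with drug response in all three lines, and sequence the one that combines an on-target response with good editing and easy expansion.

Confirm MTAP protein by western blot, since deletion is common and removes your target. Check mycoplasma status and Cas9 activity, aiming for at least 80% knockout with a reporter or surface marker guide. Run dose responses for at least 12 days with 0, 10 and 20 µM methylthioadenosine (MTA), because these inhibitors often do little without MTAP's substrate. Refresh medium, drug and MTA every 48 hours, and count and replate every four days. Don't drop a line early, since one that looks resistant at six days can respond to nanomolar doses by day 12. Your lines' timing may differ, so extend if the IC50 is still falling. Include MTA alone, and confirm target engagement by MTA accumulation or reduced symmetric dimethylarginine. If no line responds over the full course despite engagement, screen only for sensitisers at a dose that fully inhibits the target, or find a better line.

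In your chosen line, establish the antibiotic kill curve, titre the virus and pilot the dose in screening flasks for the screen's full duration, as a dose chosen early may later prove far too strong. Aim for 20 to 30% growth inhibition to find sensitisers, or 70 to 80% for resistance genes. For both, I'd use 30 to 50%. Sequence the plasmid library to check evenness, unless that has already been done.

Infect so that about 30% of cells are transduced, with 500 transduced cells per guide. For 80,000 guides, that means starting with about 135 million cells and keeping at least 40 million per arm at every passage and harvest. Use two independent infections, or three if affordable. Select, allow a week for editing, freeze a baseline pellet, then split into vehicle and drug, both with the piloted MTA concentration. Passage for about two to three weeks, refreshing drug and MTA and recording doublings. Freeze spare pellets each time, since they can rescue a failed preparation.

Only sequence if coverage held and the drug slowed growth as planned. Amplify enough genomic DNA to preserve coverage, about 260 µg per sample here, and aim for 500 reads per guide. Check that essential genes dropped out in vehicle, compare arms with MAGeCK or DrugZ, and validate hits with individual guides, including in your other lines.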